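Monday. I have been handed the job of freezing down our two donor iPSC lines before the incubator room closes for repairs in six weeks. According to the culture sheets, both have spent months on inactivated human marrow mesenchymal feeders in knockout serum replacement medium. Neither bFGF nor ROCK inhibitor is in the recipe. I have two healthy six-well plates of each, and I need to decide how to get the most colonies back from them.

I should take the colonies down to single cells with Accutase before freezing. My instinct is to protect clumps, but that rule depends on the culture system, and here it could cost me colonies. Most isolated cells will die, yet I will have far more of them than I would clumps, and DMSO may reach them more evenly.

So I will rinse with PBS, give each well 1 ml of Accutase at 37°C, and look for easy dispersal around nine minutes. Then I will pipette gently, add 4 ml of medium, strain, count, and spin at 200 × g for five minutes. Each well becomes one vial in our DMSO mix.

I must also resist adding bFGF when thawing onto fresh mesenchymal feeders, since it lowers recovery on them.

The support for this is slim, so I will try matched collagenase vials first, with triplicate recovery wells. My score is the mean day-12 count of undifferentiated, alkaline phosphatase-positive colonies divided by the vial fraction seeded. Dissociation can favor abnormal clones, so I need markers and karyotypes afterward.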